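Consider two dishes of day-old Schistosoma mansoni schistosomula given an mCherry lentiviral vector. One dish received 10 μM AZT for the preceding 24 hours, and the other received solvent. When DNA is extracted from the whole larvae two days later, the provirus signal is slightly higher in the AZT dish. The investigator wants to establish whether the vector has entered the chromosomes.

The AZT comparison cannot answer this question. In intact schistosomula, expect about as much signal with an antiretroviral as without it, even when integration occurs. Changing to nevirapine, which bypasses metabolic activation, is no reliable fix.

Instead, give parallel dishes equal doses of DNase-treated vector, one active and one heated at 65°C for two hours. Early and late cDNA should be near background in the heated group at 24–48 hours. Next, preamplify between vector and host retrotransposons using two anchor sets, and divide the resulting qPCR copies by those in equally diluted, unamplified DNA. Active vector should give a clearly larger ratio.

Then sequence junctions, requiring the vector end plus at least 30 uniquely mapped host bases at mapping quality 30. Deduplicate, merge sites within 250 bases, and list separately the minority where the vector's terminal CA meets host DNA. These junctions, together with loss of signal on heating, support integration. Otherwise, suspect plasmid or unintegrated DNA.

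The drug insensitivity rests on limited evidence, so replicate any inhibitor arm and treat it as exploratory.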